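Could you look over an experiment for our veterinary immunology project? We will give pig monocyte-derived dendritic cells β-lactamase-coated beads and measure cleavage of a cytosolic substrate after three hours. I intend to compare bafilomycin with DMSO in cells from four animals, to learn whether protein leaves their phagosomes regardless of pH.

Add ammonium chloride, starting at the lowest dose that flattens a pHrodo bead signal, and confirm that cargo release and substrate cleavage still work. In mouse MutuDCs, bafilomycin leaves slight acidification and saporin escapes, yet ammonium chloride abolishes measured escape, for reasons still unsettled. Findings vary between labs, so check your pig phagosomes against distinguishable, ionophore-clamped neutral and pH 6.5 standards. If escape survives verified neutrality, call acidification dispensable within assay sensitivity. If mild acidity remains, claim only that strong acidification is unnecessary, whatever ammonium chloride does.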